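Anyone imaging RNA might expect more reporter to give a clearer picture. However, a reporter designed to be degraded unless its RNA protects it glows regardless when strongly expressed, probably because degradation cannot keep pace. Weaker promoters recover the contrast.

Bacterial sensors built on the activator BjaR suffer too. Plentiful activator drives transcription with no inducer present, so the sensor is partly on from the start. Cutting its translation sharply improves induction. Both switches lose contrast through oversupply.

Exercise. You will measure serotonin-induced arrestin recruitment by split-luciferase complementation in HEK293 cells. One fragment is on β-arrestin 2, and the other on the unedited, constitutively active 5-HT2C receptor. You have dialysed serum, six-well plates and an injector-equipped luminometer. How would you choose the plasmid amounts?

Solution. This is another switch with an adjustable, leaky part, and enough copies of such a part can fill the signal range unaided. The receptor matches the reporter or activator, and serotonin matches the RNA or inducer. Excess receptor may bind arrestin beforehand, making serotonin seem weak. That is established for the receptor P2Y1 in BRET assays, but is only a suspicion here.

Settle it by titrating receptor downward at fixed arrestin. Try 100 ng of arrestin DNA with 1, 3, 10, 30, 100, 300 and 1,000 ng of receptor DNA, balanced with empty vector. At each, measure vehicle, saturating serotonin and an inverse agonist. Too much receptor should show as a bright baseline that falls with inverse agonist and hardly rises with serotonin. Choose the amount giving the largest reproducible rise relative to vehicle.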